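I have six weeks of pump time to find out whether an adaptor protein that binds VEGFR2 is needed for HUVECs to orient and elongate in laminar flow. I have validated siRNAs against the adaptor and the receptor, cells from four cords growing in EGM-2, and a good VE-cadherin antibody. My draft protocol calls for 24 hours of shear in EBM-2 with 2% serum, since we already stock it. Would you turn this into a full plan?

Whether HUVECs need VEGFR2 for these responses can depend on the basal medium. Silencing it reduces alignment and elongation in M199, regardless of growth supplements, but reduces neither in EBM-2 with 2% serum, where flow nevertheless phosphorylates it. Your draft could therefore miss an adaptor that works through this receptor.

1. Prepare control, adaptor, VEGFR2 and Tie-2 knockdowns from each cord. Tie-2 is your positive control because both media leave cells dependent on it.
2. Plate 100,000 cells/cm² on fibronectin and grow them for 48 hours. EGM-2 is fine here.
3. Divide every group between M199 and EBM-2, both with 2% serum and antibiotics. This is the step that matters most. Make the switch four hours before flow.
4. Apply 15 dyn/cm² for 24 hours. Check coverage, because Tie-2 knockdowns can detach slightly in low-serum M199.
5. Stain VE-cadherin and fit ellipses to over 500 cells in at least five fields per channel. Divide major by minor axis for elongation, and keep parallel and perpendicular fractions separate. Summarize each measure per channel.
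6. Test the medium-by-knockdown interaction, accounting for donor. Use these first effect sizes to plan further runs.

For follow-up work, VEGFR2 dependence is also detectable at 12 dyn/cm² in M199 containing 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin.

If the adaptor might alter shear sensitivity, add runs at 5 and 30 dyn/cm². In EBM-2, expect weak alignment at 5, parallel alignment at 15 and perpendicular alignment at 30. Extra Tie-2 activity helps parallel alignment at 5 but hinders it at 15, so a defect can mean too much signaling.

The medium effect is unexplained and rests on one laboratory's work, so let your VEGFR2 arm verify it. It is not established for complete EGM-2, other endothelia, disturbed flow or living vessels, and adding VEGF to EBM-2 may not reproduce it.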